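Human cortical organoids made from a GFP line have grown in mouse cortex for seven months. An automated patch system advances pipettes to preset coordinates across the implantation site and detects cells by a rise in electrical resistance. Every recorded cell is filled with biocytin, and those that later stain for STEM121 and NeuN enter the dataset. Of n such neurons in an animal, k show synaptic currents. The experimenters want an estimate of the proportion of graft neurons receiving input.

Each kind of neuron appears in a dataset in proportion to both its abundance and its chance of being picked. Let f be the fraction of human neurons that fluoresce, and let v and u be the proportions receiving input among fluorescent and dark neurons. The desired quantity is

p = fv + (1 − f)u.

If the two kinds are picked with probabilities a and b, the sample proportion tends toward

q = [afv + b(1 − f)u] / [af + b(1 − f)].

When an operator aims at green cells, b is zero and q equals v. Because reporters can be silenced during differentiation, even at safe harbor sites, mature neurons may be dark. Then u may exceed v, making q too low.

In this experiment, pipette resistance finds the cells and antibody staining establishes their identity. Neither step uses GFP, so the reporter gives no cell an advantage. Setting a equal to b cancels both, leaving q = p for any amount of silencing.

The ordinary estimate, k/n, is therefore appropriate. Calculate it for each animal and summarize across animals. There is no need to measure f.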